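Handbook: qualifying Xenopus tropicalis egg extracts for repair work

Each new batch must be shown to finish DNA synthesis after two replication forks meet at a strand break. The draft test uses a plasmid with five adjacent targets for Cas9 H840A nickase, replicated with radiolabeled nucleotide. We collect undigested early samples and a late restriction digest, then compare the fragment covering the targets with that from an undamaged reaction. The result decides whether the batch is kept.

These data arise when a fork reaches a nick before ligase does, leaving one broken and one intact daughter. The intact daughter contributes signal whether or not its sister is repaired.

Adding Cas9 targets breaks more forks but can suppress repair. Five tandem targets can collapse most plasmids while leaving no detectable completion, so the draft test could reject good extract. Lingering Cas9 is the suspected, unproven cause. Intermediate target numbers and wider spacing are untested, and you should confirm the behavior in your own extract.

1. **Replace the Cas9 array.** Any nick will serve here. Alternate six tet operators with five Nb.BsmI sites, all nicking one strand and repeating every 23 bp.
2. **Nick in vitro and gel-purify the nicked circles.** This keeps the enzyme out of the reaction.
3. **Prebind Tet repressor for one hour and add it to the extract too.** It inhibits resealing but lets forks pass, so expect nearly complete collapse. Omit it for the no-collapse control.
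4. **Measure collapse in early, undigested samples.** Calculate f = 2L/(L + C) from the linear and circular monomer signals. If the linear band is obscured, use f = 2(1 − C/C₀), where C₀ is the control's maximum circular signal. Rapid repair lowers the estimate.
5. **Extract with phenol–chloroform at about two hours.** Spin columns lose large repair products.
6. **Digest and normalize.** Divide the spanning fragment by a control fragment, then by that ratio in the no-collapse reaction. Include slightly shortened bands, since repair often deletes repeats. Disappearance of linear DNA alone does not prove completion.
7. **Compare with 1 − f/2, adjusted for replication efficiency.** Only signal above this baseline indicates completed repair, which need not be accurate.

If a project requires Cas9, use one target, add the complex for the last ten minutes of licensing, and check that the guide spares the loading control. Include nuclease-dead Cas9 and plan about six replicates, because results are noisy.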